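A bird pathologist who finds a large, thick-walled body full of Leucocytozoon parasites will reasonably assume it is the parasite's giant encapsulated stage. But many small stages crammed into a blood vessel look much the same, with the vessel wall imitating the capsule. Telling them apart means examining that wall for muscle and a cellular lining.

The general difficulty is that an outer boundary says little about how something is built, so groups get counted as single large structures.

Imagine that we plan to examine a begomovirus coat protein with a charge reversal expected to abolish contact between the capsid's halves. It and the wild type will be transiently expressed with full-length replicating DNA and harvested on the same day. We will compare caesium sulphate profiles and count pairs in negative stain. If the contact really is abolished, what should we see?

You may predict singles only. But single shells, like those small parasite stages, can keep company, and two together resemble one geminate. No wall encloses them, so there is nothing equivalent to stain for. They are probably tethered by DNA. We know as a fact about this system, though from few mutants, that full-length DNA permits abundant doubles without a working interface.

Expect, then, many pairs and a normal band, since density mainly reports the proportions of protein and DNA. Both readings would tempt you to abandon a correct hypothesis.

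Look where the lobes meet. Learn the appearance on wild type, then score blind, treating samples alike because doubles seem to separate easily. Compare class averages with a known geminate structure if junctions are unclear. Count two rounded shells as a double, and only a straight, full-width junction as geminate.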